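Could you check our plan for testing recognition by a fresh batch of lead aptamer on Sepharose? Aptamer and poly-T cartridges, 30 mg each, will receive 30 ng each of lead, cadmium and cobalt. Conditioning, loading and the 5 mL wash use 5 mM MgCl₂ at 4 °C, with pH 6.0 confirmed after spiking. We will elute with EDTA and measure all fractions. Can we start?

Most people would ask about overloading, but 30 ng is far below a lead capacity of a few hundred nanograms.

A subtler question arises whenever a scarce solute crosses a large surface, since many feeble attractions can imitate one selective site. For that to mislead you, those incidental sites must keep hold through the wash. In dilute HEPES or sodium chloride they do, and DNA retains divalent metals regardless of sequence.

Your cold magnesium medium and 5 mL wash, however, are conditions under which this sorbent discriminates properly. A good batch should return about 80% of the lead, against about 10% from poly-T, with little cadmium or cobalt. Run it as written.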